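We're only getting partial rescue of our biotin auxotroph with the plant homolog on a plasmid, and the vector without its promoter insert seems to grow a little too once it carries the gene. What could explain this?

My best bet is that the plant enzyme works but is limited by folding or activity in E. coli, while the promoterless construct gets a little transcription from the backbone. Cells need very little biotin, so trace expression can support growth. First, though, exclude biotin carryover, which could explain the weak growth too.

For the partial rescue, I'd consider these in order:

- A targeting peptide may still be attached. Several plant biotin enzymes are mitochondrial, so try two truncations around the predicted cleavage site, guided by alignment with the bacterial protein.
- The protein may be poorly made or insoluble. Blot soluble and pellet fractions, try 25 to 30°C with a range of inducer, and check the ribosome binding site and rare codons. If stronger induction worsens growth even with biotin added, you're seeing toxicity.
- The enzyme may work poorly with bacterial partners. This is especially plausible for biotin synthase, which needs iron-sulfur clusters and an electron donor. Coexpressing the isc operon or the plant's mitochondrial ferredoxin and reductase may help.
- Your mutation may be polar on downstream bio genes. If the E. coli gene in the same vector also rescues only partly, switch to an in-frame deletion.

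To sort these out, compare empty vector, promoterless gene, full construct, a catalytically dead version and the E. coli gene. Wash cells three times, starve them for a few hours, and spot tenfold dilutions on minimal medium with and without about 100 nM biotin. Use vitamin-free casamino acids if you need any, and keep strains well apart to avoid cross-feeding.

If empty vector grows too, you have background biotin, so restreak and add avidin at around 0.1 U/mL. If growth needs the intact gene and survives restreaking, it's real complementation from leaky expression. A strong terminator upstream should reduce that, but the dead enzyme is the better negative control for the paper.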